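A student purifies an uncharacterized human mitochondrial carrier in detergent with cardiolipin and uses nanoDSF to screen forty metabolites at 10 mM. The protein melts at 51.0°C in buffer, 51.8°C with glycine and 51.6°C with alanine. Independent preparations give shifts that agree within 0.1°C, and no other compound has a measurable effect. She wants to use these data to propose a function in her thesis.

**Question 1. What do the data say about the carrier's substrate?**

They do not identify it. Using ΔTm = Tm(with compound) − Tm(without compound), the shifts are 0.8 and 0.6°C. Glycine and alanine can raise a carrier's melting temperature by roughly 0.5–1°C at only 10 mM, regardless of what it transports. Close replicates cannot rule this out, because a nonspecific effect also repeats. Two similar molecules may simply share that effect, and they can be the only hits when the real substrate is missing from the library.

**Question 2. Which experiment would show whether the shifts are selective?**

She must try the same compounds on other proteins.

1. She chooses several family members with known, unrelated substrates, such as the phosphate, ADP/ATP, dicarboxylate and oxoglutarate carriers.
2. She tests both hits on these and her target at 10 and 50 mM, keeping buffer, detergent and lipid the same where possible. A dose response on the target alone would not suffice, since nonspecific stabilization can also increase with concentration.
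3. She calculates each shift from that protein's own baseline and estimates uncertainty from independent preparations.
4. She compares proteins at each concentration instead of applying a fixed cutoff. A compound that stabilizes the target and leaves the others within error takes priority. One that also stabilizes the others is probably nonspecific.

**Question 3. What should she then do and report?**

Some carriers do transport these amino acids, so a shift well above the panel's deserves follow-up. It supports binding, but showing transport requires a liposome assay, whose result takes precedence. If the protein does not survive reconstitution, she should seek genetic or metabolomic support.

If the shifts are shared, or she cannot run the panel, she should describe them as compatible with nonspecific stabilization, report no convincing candidate and expand the library. She should not claim a preference for small, neutral amino acids. The effect is known from few carriers and its mechanism is unsettled, so her own panel is the best guide to its size.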